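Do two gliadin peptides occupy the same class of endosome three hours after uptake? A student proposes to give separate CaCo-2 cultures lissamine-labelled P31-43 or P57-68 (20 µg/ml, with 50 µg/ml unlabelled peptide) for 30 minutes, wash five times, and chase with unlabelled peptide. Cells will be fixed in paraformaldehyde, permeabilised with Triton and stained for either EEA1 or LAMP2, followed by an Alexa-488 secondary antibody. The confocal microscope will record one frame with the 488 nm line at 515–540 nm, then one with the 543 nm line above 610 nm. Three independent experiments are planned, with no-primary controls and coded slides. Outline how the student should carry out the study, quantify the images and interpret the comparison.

Co-localisation requires that each channel report only its own dye. The 488 nm line weakly excites lissamine, but lissamine emits essentially nothing at 515–540 nm, and the 543 nm line barely excites Alexa-488. With sequential frames, cross-talk is therefore negligible, as the green channel of the no-primary slides will show.

The student should run both peptides in parallel, fix after the three-hour chase, and collect unsaturated optical sections at constant settings from roughly 30 randomly chosen cells per condition per experiment. With slides still coded, she should subtract background, apply uniform thresholds, and calculate the fraction of peptide fluorescence in marker-positive structures (Manders' coefficient). She should then compare peptides for each marker, treating the three experiment means as the replicates.

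Predominant overlap with EEA1 indicates early endosomes, and overlap with LAMP2 indicates late endosomes or lysosomes. If both peptides favour the same marker to a similar degree, they occupy the same class of compartment. If one consistently favours EEA1 and the other LAMP2, they occupy different classes at three hours.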